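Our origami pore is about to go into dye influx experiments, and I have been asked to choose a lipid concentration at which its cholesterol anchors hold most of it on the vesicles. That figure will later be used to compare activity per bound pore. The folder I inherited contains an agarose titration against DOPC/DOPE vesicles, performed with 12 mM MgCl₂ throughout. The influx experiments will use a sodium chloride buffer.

Most people would pick the first lane where the free band nearly vanishes. However, magnesium can attach DNA to these headgroups without any cholesterol, so that lane may overstate anchoring and distort every activity value built on it. Repeating the incubation with extra salt would not settle the matter, because sodium dissipates in wells filled with magnesium buffer.

I need a new curve with magnesium excluded from start to finish. Five centrifugal filter washes will move the pores into 50 mM HEPES, 500 mM NaCl, pH 7.6, which will also be my vesicle buffer. I will test 0, 10, 25, 50, 250 and 500 µM lipid on an ice-cooled gel, with magnesium-free 0.5× TAE for both casting and running. I will choose the concentration from 1 − I/I₀, the fractional loss of the free band relative to the lipid-free lane.

Experience elsewhere is uneven, so I will first verify folding by electron microscopy and confirm that pores lacking cholesterol do not shift at 500 µM. Even then, the gel shows only association, and insertion is a question for the dye experiment.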